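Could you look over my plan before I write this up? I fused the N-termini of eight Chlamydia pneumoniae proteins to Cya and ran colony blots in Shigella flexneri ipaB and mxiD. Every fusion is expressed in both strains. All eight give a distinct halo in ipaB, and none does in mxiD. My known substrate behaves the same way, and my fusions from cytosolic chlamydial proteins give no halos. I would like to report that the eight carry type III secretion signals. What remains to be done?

You can report all eight from the plates. Colony blots mislead when an expressed candidate lacks a halo and is written off, because such fusions often prove to be secreted in liquid culture. Each of your candidates has a halo confined to ipaB, so you have none that needs that retest.

Make a table listing the segment fused, its expression in each strain, and its halo result in each strain. Enter "signal" for every candidate and name the colony blot as the supporting assay. Show the paired images, since the lack of a halo around expressing mxiD colonies is what ties release to the type III apparatus. Include the known substrate and the cytosolic fusions as your plate controls.

Word the conclusion to say that these N-termini are recognized as secretion signals by Shigella. A protein can pass this test and still be detected only inside its native bacterium, so any claim that Chlamydia delivers it to the host cell will need separate evidence.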